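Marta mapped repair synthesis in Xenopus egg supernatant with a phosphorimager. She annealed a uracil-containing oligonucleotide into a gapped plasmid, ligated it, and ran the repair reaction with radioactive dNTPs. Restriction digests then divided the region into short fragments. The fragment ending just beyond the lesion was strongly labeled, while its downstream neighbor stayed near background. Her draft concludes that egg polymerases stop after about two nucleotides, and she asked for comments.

The conclusion goes beyond her substrate. A freshly ligated circle is relaxed, and in this extract relaxed DNA can yield almost no patches beyond two nucleotides. With negative supercoiling, longer patches can become the majority. This changes the repair products themselves, so it affects radioactive mapping as much as mass spectrometry. She cannot count on endogenous topoisomerases to erase the difference.

Marta should divide her exonuclease-cleaned plasmid, treat one half with gyrase and ATP at 37°C for about three hours, and mock-treat the other. Both need phenol extraction and precipitation, followed by a gel without intercalator to verify supercoiling. She should then repeat the mapping in parallel, leaving the lesion uncut and confirming complete repair by time course.

She should also examine an upstream fragment, because egg extract often replaces a nucleotide or two on the 5′ side, and try lower downstream GC content, which can lengthen patches. Evidence for these effects is narrow and the mechanism unproven, so her own comparison matters. Until then, her claim covers only relaxed DNA of this sequence at this extract concentration.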